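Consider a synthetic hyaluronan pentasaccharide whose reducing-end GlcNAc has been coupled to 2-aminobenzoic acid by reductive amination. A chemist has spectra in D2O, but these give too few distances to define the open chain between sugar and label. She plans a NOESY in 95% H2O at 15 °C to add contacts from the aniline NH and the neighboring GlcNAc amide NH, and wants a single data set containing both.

A proton exchanging with water at rate k gains about k/π hertz of linewidth and loses NOE intensity, so the faster-exchanging NH limits the experiment.

The aniline probably exchanges through protonation, at rate kA × 10^(−pH). The amide exchanges through hydroxide, at rate kB × 10^(pH − pKw). One falls as the other rises, so the larger rate is smallest when they are equal:

pH = [pKw + log10(kA/kB)]/2.

Generic constants give 7.5 to 8. However, a tenfold error in each can change their ratio a hundredfold and the answer by a whole unit. In this linker, the aniline seems to need more base, and the amide to tolerate more, than those constants imply. The leading candidate is pH 9.4, though it rests on one compound.

She should therefore locate the optimum directly, recording 1D spectra at 15 °C from pH 6 to about 10, more closely above 8.5, and running the NOESY where the weaker NH is best. Because pH could also alter conformation, she should extend the structure to pH 6 only if proton and carbon shifts agree at both values.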